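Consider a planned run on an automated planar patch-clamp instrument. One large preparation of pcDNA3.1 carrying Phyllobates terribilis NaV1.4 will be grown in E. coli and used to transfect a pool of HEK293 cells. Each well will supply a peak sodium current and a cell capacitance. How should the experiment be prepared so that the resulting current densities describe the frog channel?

A hasty analysis could blame weak signals on the channel when the cells had received rearranged DNA. Follow the measurement backwards to see why.

Current density is peak current divided by capacitance. That current depends on expressed channels, which depend on intact plasmid. Every well shares one bacterial preparation, so averaging more wells cannot remove a defect in it.

This gene recombines in E. coli in pcDNA3.1, before any instrument is involved. The preparation must therefore be digested and fully sequenced after scale-up. Test about ten clones under normal conditions and in a strain for unstable DNA at 30 °C, with a stable same-backbone control.

If only the channel construct fails under both, it needs redesigning. Routine codon optimization leaves it unstable, while recoding for the greatest possible difference from the original DNA gives stable, functional constructs. That remedy rests on experience, as the mechanism is undetermined.

Even intact frog constructs give small currents, so include mock-transfected wells. When gentle growth fails, order the maximally divergent sequence with its translation confirmed and automatic optimization off, and verify it before loading a plate.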